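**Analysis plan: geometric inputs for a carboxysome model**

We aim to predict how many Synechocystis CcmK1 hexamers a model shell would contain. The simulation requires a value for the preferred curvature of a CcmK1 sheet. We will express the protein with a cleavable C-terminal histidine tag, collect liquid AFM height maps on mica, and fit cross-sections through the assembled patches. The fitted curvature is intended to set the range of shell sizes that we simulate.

The curvature input could depend on sample preparation. Routine cleavage yields flat sheets and requires magnesium and about eightfold more protein, while tagged CcmK1 yields dishes. Neither shape is established as native, since adhesion could suppress a real curve or the tag could help create one.

We will obtain sheets with the tag retained, adsorbing 50–100 ng for 15–30 minutes from 2 μL of magnesium-free 10 mM phosphate, 300 mM NaCl, pH 6.5. Profiles will come from single scans of unfixed samples.

Before fitting, we will compare tagged and cleaved protein in that buffer at 60 and 500 ng, each with and without 5 mM magnesium chloride. If both assemble in a matched condition and only the tagged form curves, we will report both and conclude that the tag affects shape. If load or magnesium flattens tagged sheets, we will report curvature as condition-dependent. If both assemble and shape never varies, either can represent the layer on mica.

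None of these outcomes identifies native curvature. We will therefore use AFM values only for sensitivity analysis and examine untagged assemblies by cryo-EM before predicting shell size.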